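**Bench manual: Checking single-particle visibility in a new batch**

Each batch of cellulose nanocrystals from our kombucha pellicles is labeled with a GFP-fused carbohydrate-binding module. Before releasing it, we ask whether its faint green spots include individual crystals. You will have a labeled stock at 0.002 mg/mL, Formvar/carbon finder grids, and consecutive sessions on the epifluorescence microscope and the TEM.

1. Add 60 mg of 2% gelatin solution to 60 mg of stock. This is essential, because crystals in plain water relocate and cluster while drying between sessions.
2. Heat for 15 minutes at 45 °C for even mixing, then cool.
3. Settle 5 µL on a grid for 2 minutes and blot, so the remaining gelatin holds crystals without masking them.
4. Capture fluorescence now, since dehydration weakens GFP.
5. Take the dried grid directly to TEM, as rinses and stains risk movement.
6. Verify that neighbors correspond before calling any spot a single crystal.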